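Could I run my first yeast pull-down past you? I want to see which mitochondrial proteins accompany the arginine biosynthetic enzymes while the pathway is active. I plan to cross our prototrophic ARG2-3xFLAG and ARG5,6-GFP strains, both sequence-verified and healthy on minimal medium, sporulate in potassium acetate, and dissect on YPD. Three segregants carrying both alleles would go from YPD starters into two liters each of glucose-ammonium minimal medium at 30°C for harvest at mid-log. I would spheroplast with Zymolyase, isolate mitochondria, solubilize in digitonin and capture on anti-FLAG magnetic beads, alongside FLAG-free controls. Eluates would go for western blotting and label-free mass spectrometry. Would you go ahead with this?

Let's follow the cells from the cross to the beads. The cross produces a cell that neither parent has tested, with both enzymes tagged. Can it still make arginine? Arg2 works in a complex with the kinase encoded by ARG5,6, and an assembly that tolerates one tag may fail with two. Precursor cleavage should leave GFP on the reductase, but that enzyme may belong to the same larger assembly. YPD supplies arginine, so defective segregants would look healthy through dissection and starters, then stall in six liters of minimal medium. Adding arginine would leave the defect in place and repress the pathway we want active.

I would not scale up yet. First spot tenfold dilutions of washed segregants, both parents and an untagged strain on minimal medium with and without 1 mM arginine. Proceed if the segregants grow normally unsupplemented. If they need arginine, use the ARG2-3xFLAG parent and detect Arg5,6 by mass spectrometry.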